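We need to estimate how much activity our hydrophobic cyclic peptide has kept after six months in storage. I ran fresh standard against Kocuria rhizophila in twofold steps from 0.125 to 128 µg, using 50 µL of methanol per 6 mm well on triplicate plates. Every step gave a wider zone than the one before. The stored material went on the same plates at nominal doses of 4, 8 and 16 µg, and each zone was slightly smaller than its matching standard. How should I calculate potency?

An ordinary standard curve will do. Hydrophobic peptides need different handling when their zones shrink or vanish at higher loadings, because a small zone could then mean either too little compound or too much. Your standards widen at every step through 128 µg, and the stored sample follows the same pattern inside that range, so each zone corresponds to one dose.

Convert each diameter D, in millimeters, to zone width using x = (D − 6)/2. Fit x² = a + b log10(dose) to the standards, allowing a separate intercept for each plate. Check the residuals and use the straight portion that brackets your sample readings.

For each stored sample well, calculate the equivalent dose as 10^((x² − a)/b). Divide that by the nominal dose to obtain the fraction of activity remaining. The three doses should give similar fractions if the sample and standard lines are parallel. Average them within each plate, then report the mean and spread across plates. Keep all estimates within the doses you calibrated.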